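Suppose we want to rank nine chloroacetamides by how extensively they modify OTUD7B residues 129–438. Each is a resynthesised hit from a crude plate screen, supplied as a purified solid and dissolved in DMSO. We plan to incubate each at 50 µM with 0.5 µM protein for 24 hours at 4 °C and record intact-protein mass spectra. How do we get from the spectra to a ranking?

A labelling value is a ratio of protein peak intensities, so it exists only while the protein gives a signal in the presence of everything added with the compound.

Let U be the intensity of unmodified protein and A that of the single adduct, which is heavier by the compound's mass minus HCl. With the usual assumption that both forms share a response factor k, U = k × [free protein] and A = k × [adduct]. Dividing cancels k:

Percent labelling = 100 × A / (U + A).

The calculation fails when both peaks sink into noise. Experience from screens, as opposed to a controlled test, shows that OTUD7B loses its signal with crude libraries quenched with hydroxylamine, which is why it is screened unquenched.

These nine compounds, however, are purified solids. No quench enters the incubation, so it can neither destabilise the protein nor interfere with its detection, and the ordinary ratio applies. Run the incubations as planned, calculate the percentage for each compound and rank the nine from highest to lowest.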